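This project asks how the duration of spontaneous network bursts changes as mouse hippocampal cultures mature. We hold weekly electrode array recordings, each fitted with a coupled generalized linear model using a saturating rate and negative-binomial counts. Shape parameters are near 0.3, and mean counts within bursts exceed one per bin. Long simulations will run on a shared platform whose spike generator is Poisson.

Negative-binomial variance, λ + λ²/r, exceeds Poisson variance mainly when the mean λ is high relative to the shape r, which happens inside bursts. Under saturation, large counts add little, whereas consecutive zeros apparently terminate bursts. Plain Poisson sampling should therefore leave bursts frequent but inflate our outcome, duration.

We will preserve the distribution by sampling Poisson(gλ), drawing g from Gamma(shape r, scale 1/r) afresh for every electrode and bin. We will avoid Poisson refitting, which risks very sparse bursting. Because these expectations are only qualitative, we will report durations and rates under both samplers.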